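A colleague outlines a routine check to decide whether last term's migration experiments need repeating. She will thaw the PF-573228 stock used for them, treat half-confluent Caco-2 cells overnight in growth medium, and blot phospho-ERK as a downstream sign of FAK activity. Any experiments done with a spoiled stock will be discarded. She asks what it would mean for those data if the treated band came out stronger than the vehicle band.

A stronger band would not show that the stock had spoiled. At 10 µM, working PF-573228 can roughly double phospho-ERK within a day in subconfluent Caco-2 cells in serum, while lowering FAK phosphorylation at Y397. Labs see different ERK responses, so check yours at about one hour and at the endpoint, using last term's dose, density and serum. Blot phosphorylated and total FAK and ERK, with vehicle controls at both times. If pY397 falls, accept the stock as active and keep the migration measurements.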